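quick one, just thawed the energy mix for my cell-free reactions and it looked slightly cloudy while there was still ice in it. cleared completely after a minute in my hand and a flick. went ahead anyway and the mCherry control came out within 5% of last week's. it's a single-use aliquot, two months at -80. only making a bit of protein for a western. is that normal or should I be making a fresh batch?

That's normal, and there's no need for a fresh batch. Freezing concentrates the salts and nucleotides in the remaining liquid, so some material can come out of solution and then redissolve as it warms. Yours cleared completely, and an mCherry control within 5% of last week's shows it's working. Two months at -80 is fine for a single-use aliquot.

Carry on with the western. Just thaw each aliquot fully and mix before pipetting, as you did, so everything is evenly dissolved.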